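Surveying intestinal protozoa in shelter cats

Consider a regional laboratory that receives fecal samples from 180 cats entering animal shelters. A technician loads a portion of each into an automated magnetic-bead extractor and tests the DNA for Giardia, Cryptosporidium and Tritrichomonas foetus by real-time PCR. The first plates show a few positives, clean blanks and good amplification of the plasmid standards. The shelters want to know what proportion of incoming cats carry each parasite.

Such results arise from both the parasite DNA and whatever else survives purification. Direct extraction can leave inhibitors in nearly every feline sample, whether formed or loose, so prevalence is underestimated while clean standards amplify normally.

The remedy to try is lipid removal before lysis. In a fume hood, using chloroform-resistant tubes, add 1 mL of 2:1 (v/v) chloroform:methanol to 100 mg of homogenized feces. Mix vigorously for 30 seconds, vortex for 10 seconds and centrifuge for 5 minutes at 2,000 rpm. Discard both liquid phases as halogenated waste, keeping all solids, including those at the interface. Dry at 40°C for 10 minutes, or until solvent-free, and extract normally. DNA dissolves poorly in this mixture and mostly stays behind.

Expect roughly three to four cycles less delay, although the evidence covers only one platform. Test paired aliquots first, spiking reactions with a fixed amount of foreign DNA. Adopt the wash if the delay against same-run water falls and known positives amplify at least as early. Dilute or repurify extracts still delayed by over three cycles before calling them negative.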